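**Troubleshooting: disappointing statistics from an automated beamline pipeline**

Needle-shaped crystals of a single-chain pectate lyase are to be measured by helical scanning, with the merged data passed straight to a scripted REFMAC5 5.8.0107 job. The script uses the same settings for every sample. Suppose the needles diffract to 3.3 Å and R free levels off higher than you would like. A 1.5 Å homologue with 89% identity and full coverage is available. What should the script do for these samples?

Set `MAKE HYDROGEN NO` and use automatic X-ray weighting. A general-purpose script often keeps riding hydrogens because they add no refined parameters, but for single-chain proteins worse than 3 Å in REFMAC5 they usually raise R free by about half a percentage point. Hand-set weights also usually do slightly worse than automatic ones.

Replace the single job with these stages, adding `TWIN` if the data are twinned:

1. Generate ProSMART restraints from the homologue with `-restrain_all -side -sigmatype 0`.
2. Run 40 cycles with `EXTERNAL WEIGHT SCALE 10`, `EXTERNAL WEIGHT GMWT 0.02` and `EXTERNAL DMAX 4.2`.
3. Pass the output to a separate 20-cycle jelly-body job with `RIDG DIST SIGM 0.01` and no external restraints.

Consecutive runs reach the lowest R free more often than combined restraints or either kind alone. Since no protocol wins for most structures, finish with LORESTR to compare alternatives, including hydrogen-bond restraints and jelly-body alone. Have the pipeline return the model with the lowest Q-score, which accounts for both R free and MolProbity percentile.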